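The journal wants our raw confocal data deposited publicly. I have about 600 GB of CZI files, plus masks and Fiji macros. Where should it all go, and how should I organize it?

I'd put the images and masks in the BioImage Archive at EMBL-EBI. It's free, routinely handles this size, and gives you an accession to cite. Put the macros on GitHub with a licence, archive a release on Zenodo for a DOI, and include a copy with the images. Zenodo's standard 50 GB limit makes it unsuitable for the whole set. The Image Data Resource is worth approaching for a richly annotated reference dataset, and your institutional repository is a reasonable fallback if the journal accepts it.

Upload the original CZI files, since they retain the acquisition metadata and open through Bio-Formats. Make one folder per experiment, divided by biological replicate, with raw, masks and results subfolders. Save masks as TIFFs with the same base name as their source image. Avoid spaces and special characters, but rename only copies, and leave multipart CZI names alone. Include everything you quantified.

Then build the file list, a tab-delimited table with one row per file and its relative path in the first column, headed Files. Add columns for condition, replicate, channels, figure panel and, for masks, source image. A short README should explain the layout, mask values, exclusions, macro order, manual steps, and Fiji and plugin versions. The REMBI guidelines are a useful checklist for sample and imaging details.

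Register for a BioStudies account, transfer by FTP or Aspera, and complete the submission form, choosing CC0 or CC BY. At a sustained 100 Mbit/s, the transfer takes about 14 hours, but allow a week or two for the whole job. You can set a later release date and share private access with reviewers. Cite both the accession and the code DOI in your data availability statement.

Before uploading, have a colleague reproduce one measurement on another computer using only that folder. This quickly exposes hard-coded paths and missing plugins.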